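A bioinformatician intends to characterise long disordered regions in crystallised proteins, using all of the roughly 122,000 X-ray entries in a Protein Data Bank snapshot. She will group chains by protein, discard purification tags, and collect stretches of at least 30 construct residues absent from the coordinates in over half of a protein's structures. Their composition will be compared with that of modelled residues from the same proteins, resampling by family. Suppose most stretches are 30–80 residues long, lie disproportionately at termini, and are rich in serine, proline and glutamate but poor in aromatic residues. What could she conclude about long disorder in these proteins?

Missing coordinates can reflect weak data or incomplete model building as well as disorder. However, poor data mostly cost side chains and short loops, whereas these gaps span at least 30 residues and, for repeatedly solved proteins, must occur in most structures. Very low-resolution entries are also a small minority of the PDB. Any ordered segments left unbuilt would resemble the modelled residues, diluting the compositional contrast instead of creating it.

She can therefore conclude that long disordered regions in these crystallised constructs are typically 30–80 residues long, favour termini, and are enriched in serine, proline and glutamate and depleted in aromatics relative to the ordered parts of the same proteins.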